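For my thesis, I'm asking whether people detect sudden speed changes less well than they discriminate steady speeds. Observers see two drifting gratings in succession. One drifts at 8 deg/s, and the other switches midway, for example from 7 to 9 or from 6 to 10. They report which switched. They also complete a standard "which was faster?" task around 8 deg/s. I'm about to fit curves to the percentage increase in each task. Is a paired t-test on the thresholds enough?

**Best answer:** Pairing is sensible, but fix the horizontal axis first. Your 7-to-9 trial is a 29% increase, yet it ends only 12.5% above the other grating. Anyone who can tell 9 from 8 can get it right while missing the switch. Your test could be significant purely because of scoring.

Refit using d = ending speed − 8, and use Δ = test speed − 8 for the steady task. Extract both 75% points and display d/8 next to Δ/8. Then run your paired comparison on log thresholds and back-transform to get d/Δ with its confidence interval.

If all speed estimates have the same independent Gaussian noise, expect 1 from comparing endings and 0.71 from comparing how much each grating changed. Those correspond to full switches of 2 and 1.41 times Δ with no loss of sensitivity. You have evidence of an additional cost if the interval for d/Δ lies above 1. Keep full-switch thresholds as a clearly marked supplement.

A ratio near 1 won't establish which cue people used, and existing evidence on that is limited. You can probe it by varying base speeds enough to make endpoint comparisons useless.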